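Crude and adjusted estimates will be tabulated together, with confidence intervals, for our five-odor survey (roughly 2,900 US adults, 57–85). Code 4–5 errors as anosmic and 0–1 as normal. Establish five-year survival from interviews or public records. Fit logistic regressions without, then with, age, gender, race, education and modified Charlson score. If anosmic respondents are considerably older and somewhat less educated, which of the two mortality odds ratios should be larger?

The direction depends on how your covariates relate to both smell and death. Mortality roughly doubles every eight years at these ages, so an anosmic group that is, say, six to eight years older would have nearly twice the odds of dying from age alone. Lower education pushes the same way, more weakly. The crude estimate credits all of this to anosmia.

It is worth asking whether the Charlson score suits your sample. It was developed in hospital patients and relies on diseases being diagnosed and recorded, with fixed weights standing in for severity. Your community respondents may have undiagnosed illness, particularly early neurodegeneration, and a single score can underweight a lethal condition. That could leave some disease effect attributed to smell loss, and entering the conditions separately would check the weighting. However, incomplete adjustment would only make the estimate fall less than it should. To reverse the ordering, anosmic respondents would need to be substantially healthier than others of their age, which is implausible.

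Adding strong predictors to a logistic model can also move an odds ratio away from one even without confounding. With most respondents surviving five years, that effect should be small beside the age imbalance you describe.

You should expect the crude odds ratio to be larger, with age accounting for most of the drop on adjustment. Any remaining elevation is an association independent of the measured covariates, and does not show that smell loss causes death.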